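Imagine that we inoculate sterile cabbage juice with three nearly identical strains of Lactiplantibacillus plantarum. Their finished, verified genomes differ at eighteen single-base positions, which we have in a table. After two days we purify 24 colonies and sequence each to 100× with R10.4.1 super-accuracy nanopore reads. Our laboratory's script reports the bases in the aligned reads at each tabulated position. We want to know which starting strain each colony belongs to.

With nanopore reads and such close relatives, it is sensible to ask whether an informative site could have gone missing. That happens during SNP discovery, when Clair3 wrongly calls a site heterozygous and `--haploid_precise` removes it. If it disappears from all carriers, it never reaches the list for recounting. You then need another caller to supply candidates, since accepting every heterozygous call creates more trouble than it solves.

But look at where our list came from. The eighteen positions were established beforehand from finished genomes, and the script reads the alignments directly. No variant caller decides which positions we see. A second caller would add nothing to that list, so we can simply count.

First, map every colony's reads to the genome whose coordinates the table uses. Second, confirm that reads align uniquely and at normal depth over each marker. A marker inside a repeat is usable if it passes that test. Third, run the script, or `samtools mpileup` with the position list, and keep forward and reverse counts separate. Fourth, assign a base where both strands clearly favour it. About eighty percent agreement is a reasonable starting point, and anything unclear becomes N.

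Fifth, compare each colony's profile with the three known profiles. Assign it to a strain when its readable markers match that strain and exclude the other two. If the deciding markers are all N, leave it unassigned. If several markers show substantial support for two alleles, restreak the culture, because you may have picked two strains together.

Finally, report how many colonies belong to each strain, remembering that 24 colonies give only a rough estimate of the proportions in the jar. A colony may have gained a new mutation elsewhere during those two days, but that would not change which strain it descended from. The ordinary marker counts answer our question.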